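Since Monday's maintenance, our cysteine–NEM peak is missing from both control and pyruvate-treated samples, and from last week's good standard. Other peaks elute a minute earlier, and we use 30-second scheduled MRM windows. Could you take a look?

The peak is most likely eluting before its MRM window opens. A one-minute shift is well outside a 30-second window, and losing it from a previously good standard too points to the method or instrument. Your samples are probably fine.

I would work through it in this order.

1. Inject the standard with the cysteine–NEM transitions unscheduled across the whole run. Bypass any early divert to waste for this clean standard, since the peak may now fall in that segment. If it appears about a minute early at its usual area, you have your answer.

2. Find out what moved the retention. Ask what was changed on Monday and compare the pressure trace with last week's. Shorter or narrower tubing, or a smaller or bypassed mixer, brings the gradient forward. Also check the column and guard, oven temperature, solvent lines and mobile phase composition. Purge the pumps and equilibrate with 10 to 20 column volumes, or more for HILIC.

3. Inject the standard three times. If retention is stable and the peak is well clear of the void, recentre all the windows and widen them to 60 to 90 seconds, keeping at least 10 to 12 points across each peak. Allow room for both cysteine–NEM diastereomers if your column separates them. If retention drifts, sort out equilibration, leaks or pump delivery first.

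4. If the unscheduled run shows nothing, derivatise a fresh standard. If that works, the old one has degraded. If it doesn't, infuse it, look for m/z 247.1 in positive mode, and check the transitions, collision energy and calibration against the saved method.

The affected samples will need reinjecting, because nothing was recorded for that transition outside its window. Keep them frozen meanwhile, as the NEM adduct can hydrolyse, especially at alkaline pH. Before restarting the batch, run fresh calibrators and one spiked sample, since earlier elution can change ion suppression.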